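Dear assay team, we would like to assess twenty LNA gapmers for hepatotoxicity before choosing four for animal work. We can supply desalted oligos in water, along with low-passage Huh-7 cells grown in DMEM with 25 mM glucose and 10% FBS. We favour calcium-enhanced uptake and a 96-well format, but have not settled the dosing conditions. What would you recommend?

Dear colleagues,

You will be selecting on the absence of an effect, in cells that have everything they need. Such tests tend to miss effects that depend on a second pressure or signal. In pigment research, for instance, an extract can seem inert on isolated cells, then switch on their pigment genes once they receive a trace of the hormone that neighbouring skin cells normally provide.

What your cells lack is a strong need for their mitochondria. With glucose available, they make much of their ATP by glycolysis, and mitochondrial injury is probably part of how gapmers do harm. You could send a toxic sequence into animals even after confirming its uptake.

We recommend dosing in galactose, where a hepatotoxic gapmer that looks mild in glucose can produce obvious death and caspase activation. We would use glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, with concentrations reaching 2–3 µM and matched glucose plates. Please send one known toxic and one tolerated oligo, since the supporting evidence is narrow. We will pilot days two to five, choose the time that best separates them, and flag any candidate causing dose-dependent damage in galactose.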